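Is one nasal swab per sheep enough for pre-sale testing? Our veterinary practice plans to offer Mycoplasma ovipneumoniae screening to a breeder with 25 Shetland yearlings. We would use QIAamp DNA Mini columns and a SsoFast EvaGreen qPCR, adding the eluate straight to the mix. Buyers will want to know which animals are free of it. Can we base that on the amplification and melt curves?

No. These extracts can inhibit the qPCR, and with an affected assay your plan would miss most infected yearlings. A clean positive control will not warn you, because it contains no swab extract. The inhibitor has not been pinned down. Background DNA is one candidate, alongside mucus, blood, dust and kit reagents, but the remedy does not depend on which.

Use a long cotton swab and go through one nostril to the nasopharynx, about 5 cm beyond your usual depth. You will get more positives and generally less inhibition.

Give each extract two wells, one undiluted and one diluted 1:10 in PCR-grade water, with 2 µl in each 20 µl reaction. Either counts if it amplifies with the correct melt peak. Dilution can double your positives, although it still leaves most infections undetected if you stay with nasal swabs.

Even the deeper swab can miss about a quarter by qPCR. Before describing any yearling as negative, test its nasopharyngeal extract by conventional 16S or nested rpoB PCR. Sequence any product to exclude a related mycoplasma, and issue the report only after that.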